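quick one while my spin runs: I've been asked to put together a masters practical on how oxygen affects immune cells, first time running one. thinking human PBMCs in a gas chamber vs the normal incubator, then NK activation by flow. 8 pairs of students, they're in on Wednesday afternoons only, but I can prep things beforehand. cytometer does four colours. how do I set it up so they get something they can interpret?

I'd do the oxygen exposure yourself beforehand and have students measure NK degranulation against K562, using CD107a, CD3, CD56 and a fixable viability dye. That fills your four colours and avoids intracellular staining. Use two Wednesdays if possible, one for the assay and one for analysis.

Thaw PBMCs on the Sunday and culture them at 1 million/mL with 1 ng/mL IL-15. Split them that day between the normal incubator and a humidified chamber flushed with 1% O2, 5% CO2 and nitrogen, reflushing after an hour. That gives you 72 hours of exposure. Avoid setting up the previous Wednesday, because by a week the CD107a gap can vanish and the IFN-γ gap reverse, the latter probably because room-air cells divide and lose output. Use one pretested, screened donor for everyone, so that the pairs are comparable, and thaw about 40 million cells to allow for losses.

Give each pair six wells: unstimulated, K562 and PMA/ionomycin (50 ng/mL and 1 µg/mL) for each oxygen level. Use 200,000 live PBMCs per well, with 40,000 K562 where needed. Students add the stimuli and anti-CD107a together, incubate for two hours, stain for 20 minutes and fix, which takes about four hours with washes. Run the samples yourself on Thursday, aiming for at least 2,000 NK events each, with single-stain controls prepared beforehand. If you only get one session, start the stimulation that morning and let them stain and acquire.

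Open the chamber at the last moment, then return the hypoxic wells on their own plates and reflush for the stimulation. Stimulating everything in room air is much easier with eight pairs, and reoxygenation makes a good discussion point, but check that the gap survives it. Have students gate live CD3-negative, CD56-positive cells, subtract unstimulated background and pool their results, remembering that these are technical replicates.

Rehearse the exact schedule once, because degranulation can be fairly resistant to hypoxia. To avoid weekend work, test a Monday start for 48 hours. If the gap is small, swap CD107a for intracellular IFN-γ and do a five-hour stimulation with brefeldin A yourself. Keep the rehearsal files so that everyone has data even if their wells fail.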